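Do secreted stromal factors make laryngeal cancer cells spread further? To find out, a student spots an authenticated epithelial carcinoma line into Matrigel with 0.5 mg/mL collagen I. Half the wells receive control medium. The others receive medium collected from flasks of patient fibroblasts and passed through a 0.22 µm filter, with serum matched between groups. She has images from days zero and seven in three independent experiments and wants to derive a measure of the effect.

The standard approach treats a change in outline as growth and invasion, which fails if the gel itself moves. We can see when that matters by following how an image arises.

1. Let a spot begin with area A₀. Growth and outward migration multiply this by a factor G, so in a stationary gel the final area is A₀G.

2. Suppose the gel shrinks evenly to a fraction s of its width and carries the cells with it. The observed area becomes A = A₀Gs². Area alone cannot separate G from s.

3. Ask what would make s fall. Fibroblasts within a dense tumour spot grip collagen I and can collapse the gel in roughly five days. With such a mixture, one would use 4 mg/mL Matrigel alone and promote invasion with equal volumes of fibroblast-conditioned and complete endothelial medium.

4. Apply this to the student's wells. Her fibroblasts stay in their flasks, and the filter passes their secreted factors while holding back cells. Only the epithelial line enters the gel. Fibroblast traction is therefore absent, and she can keep her collagen and take s as one, with the ordinary glance at gel edges during image review.

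5. It follows that G = A/A₀. She should calculate this for every well, using identical segmentation settings.

6. Within each experiment, she subtracts the mean ln G of control wells from that of conditioned wells. She averages the three differences and calculates a t-based confidence interval with two degrees of freedom. Exponentiating gives the fold effect on expansion and its interval.

7. Expansion includes proliferation, so she also needs shape. A circle has perimeter 2πr and area πr², making perimeter²/(4π × area) equal to one. Protrusions raise this value, and she can compare it between groups in the same way.

Larger, more irregular structures in conditioned medium can then be read as evidence of increased invasive growth.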